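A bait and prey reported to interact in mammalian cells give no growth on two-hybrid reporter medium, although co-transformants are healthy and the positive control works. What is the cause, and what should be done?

This is probably a false negative, although these results alone cannot identify the cause. Most often one fusion is poorly expressed or its GAL4 domain obstructs binding. Next likeliest are failure to reach the nucleus, selection too stringent for a weak interaction, and a missing mammalian modification or bridging protein. A real pair may also activate the reporters in only a small minority of colonies, though how often is unknown.

First confirm both reading frames by sequencing and blot for both fusions. Meanwhile, spot the cells on -Leu/-Trp/-His with 0, 1 and 3 mM 3-AT, beside empty-vector controls, and incubate for up to a week at 30 °C. Growth above the controls indicates a weak interaction. If you tested only a few colonies or a pool, patch 50 to 100 individually on reporter medium, with as many of each empty-vector control. A clear excess of responders that recurs in a fresh transformation counts, even if most colonies fail.

If a protein is missing or degraded, try its individual domains. If both are present, swap bait and prey and try fusions at the other terminus. Remove signal peptides, transmembrane segments and lipid anchors, or use split-ubiquitin for membrane proteins.

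Check the original evidence too. Co-immunoprecipitation can reflect indirect binding, which may require co-expressing the bridging protein. Binding that depends on phosphorylation, especially of tyrosine, may need the relevant kinase.

If one round of redesign fails, move to co-immunoprecipitation or split luciferase in mammalian cells, and use purified proteins to test direct binding. A negative in yeast does not refute the report.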